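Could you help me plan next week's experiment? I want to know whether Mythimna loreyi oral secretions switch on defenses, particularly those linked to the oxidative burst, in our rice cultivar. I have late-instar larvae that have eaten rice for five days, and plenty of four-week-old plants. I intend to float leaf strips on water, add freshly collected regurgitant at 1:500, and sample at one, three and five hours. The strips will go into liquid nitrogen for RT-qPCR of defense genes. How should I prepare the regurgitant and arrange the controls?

Use the crude regurgitant as you intended.

These secretions cause trouble when H2O2 from leaf strips is measured with luminol. They suppress the light even at 1:500 and can conceal the whole burst. That assay calls for dialysis at a 3.5 kDa cut-off, with the retained fraction applied at about 1:100 and followed for several hours. Your strips, however, are going into RT-qPCR. There is no luminol reaction to suppress, and crude secretions work for gene expression. Dialysis could also cost you small elicitors, such as fatty acid conjugates and short peptides.

1. Collect the regurgitant on ice and pool it, so that all treated strips in a run receive the same material.
2. Pellet the debris, for example at 14,000 × g for 10 minutes at 4°C. Freeze any spare supernatant in aliquots at −80°C.
3. Cut equal strips from leaves of the same age, and rest them on water overnight so that the wound response subsides.
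4. Divide each plant's strips between treatment and control, using separate plants as biological replicates. Freeze an untreated set at time zero.
5. Add 2 µL of supernatant per 1 mL of final volume. Give the controls the same amount of water and identical handling.
6. Blot and freeze both groups at one, three and five hours.
7. Extract RNA, remove genomic DNA, and reverse-transcribe equal amounts. Include no-template and no-reverse-transcriptase controls in the qPCR.
8. Subtract the mean Ct of stable reference genes from each target Ct to obtain ΔCt. Subtract the time-matched water ΔCt from the treated ΔCt to obtain ΔΔCt. If primer efficiencies are close to 100%, the fold change is 2^(−ΔΔCt).

Run your statistics on the ΔCt values, and report the outcome as the transcriptional response to crude secretions.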